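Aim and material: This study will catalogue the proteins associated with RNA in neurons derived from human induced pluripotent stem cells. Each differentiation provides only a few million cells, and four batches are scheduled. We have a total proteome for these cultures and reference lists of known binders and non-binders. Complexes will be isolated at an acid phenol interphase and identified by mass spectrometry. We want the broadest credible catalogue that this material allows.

Crosslinking will use 0.1% formaldehyde in PBS for 10 minutes at room temperature, with a 5-minute quench in 125 mM glycine. This choice matters most. Conventional 254 nm irradiation yields much less protein, probably because it couples only a minority of bound molecules, and we cannot compensate with more neurons. After three phase separations, we will digest the interphase with RNase, separate again and collect the organic phase.

Support for this choice is limited to a small marker panel in HEK293T cells. We will therefore first blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations and measure the gain. We will proceed if hnRNP C and SRSF1 depend on RNase for recovery and histone H3 and actin are excluded.

Glycoproteins will be removed because they reach the interphase without RNA. Enrichment thresholds will maximize the true-positive rate minus the false-positive rate on our reference lists. Filtering against uncrosslinked samples will be lenient, since proteins with RNA recognition motifs can appear there too. Hits will be reported as RNA-associated, and claims of direct binding will require UV confirmation.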